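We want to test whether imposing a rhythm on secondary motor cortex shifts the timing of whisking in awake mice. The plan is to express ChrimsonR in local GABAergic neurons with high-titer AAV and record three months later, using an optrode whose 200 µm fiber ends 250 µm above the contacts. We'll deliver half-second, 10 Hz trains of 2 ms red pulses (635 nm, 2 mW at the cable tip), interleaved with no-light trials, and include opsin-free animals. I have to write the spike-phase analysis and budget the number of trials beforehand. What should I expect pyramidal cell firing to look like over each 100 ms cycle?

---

The usual expectation is a brief pause after each pulse, followed by recovery or rebound, giving a clean 10 Hz rhythm. That requires inhibition to end well within 100 ms.

Two milliwatts through a 200 µm core is about 64 mW per square millimeter before coupling losses. Red light penetrates well over 250 µm, and three months of high-titer expression should make interneurons very sensitive, so failure to recruit them is unlikely. ChrimsonR also closes over roughly 15 ms, allowing a strong 2 ms pulse to drive interneurons well beyond the flash, possibly in bursts. Synchronous recruitment can then add slow GABA-B inhibition, lasting over 100 ms, while withdrawing the recurrent excitation that sustains cortical firing. The next pulse may arrive before recovery.

Other sources of apparent rhythm are more manageable. Heating should be small at a 2 percent duty cycle, and opsin-free animals will reveal light artifacts and responses to seeing the flashes. They cannot, however, distinguish imposed rhythm from silencing. A few surviving spikes late in each cycle could give impressive phase locking even though cortical output has nearly stopped, while complete silence would leave no phase to measure.

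The expectation, with moderate confidence, is therefore suppression within a few milliseconds that persists through most or all of each cycle, with sparse late spikes and perhaps a rebound after the train. Baseline firing rates would then badly overestimate the spikes available.

Before fixing trial numbers, run a short power series at the intended expression time and choose a level at which firing recovers between pulses. Budget from that measured rate, remembering that a cell firing at 0.2 Hz needs 1,000 trains to supply 100 spikes. Write the analysis to report absolute firing rate across the cycle against no-light trials, estimating phase only for units that reach a preset spike count.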